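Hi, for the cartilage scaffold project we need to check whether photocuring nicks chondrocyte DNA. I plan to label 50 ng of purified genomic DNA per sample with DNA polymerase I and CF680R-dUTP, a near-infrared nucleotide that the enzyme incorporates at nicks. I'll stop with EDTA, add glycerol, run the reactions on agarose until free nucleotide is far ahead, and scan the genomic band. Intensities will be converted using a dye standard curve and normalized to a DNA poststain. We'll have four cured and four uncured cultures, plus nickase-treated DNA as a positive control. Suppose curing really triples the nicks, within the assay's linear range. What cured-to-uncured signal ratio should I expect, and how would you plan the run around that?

A threefold signal requires that everything fluorescing in the genomic band comes from nicks present in the cells. That assumption can be checked along the sample's route.

The DNA is first extracted, which adds nicks and broken ends that polymerase can label. These dilute the biological difference, and could exaggerate it if cured scaffolds need rougher handling. If the stipulated tripling describes the purified DNA, however, they are already counted.

Next, 50 ng of DNA meets a vast excess of fluorescent nucleotide. At an illustrative one nick per 50 kilobases, there are only about 1.5 femtomoles of nicks, against perhaps tens of picomoles of dye. Even with several labels incorporated per nick, noncovalent sticking of one dye molecule in ten thousand could rival the true signal. Whether this bulky dye conjugate sticks that much is uncertain.

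EDTA then stops synthesis and glycerol adds density, but neither is a cleanup. Electrophoresis removes nucleotide that is free, while anything tightly associated with DNA or residual protein may stay in the band. A distant dye front therefore does not prove that the remaining label was incorporated.

At scanning, the standard curve converts bound and incorporated dye alike. The poststain corrects loading but preserves any background proportional to DNA, and the nickase control would be bright regardless. Saturation is excluded by the stated linear range, and ordinary poststains should contribute little in the near infrared.

The expected ratio is thus (3S + B)/(S + B), where S is the uncured nick signal and B is background. Background equal to S gives 2, and background four times S gives 1.4. A raw ratio below three is likely, but its value cannot be predicted and could be close to one.

The run should pair each of the eight identically extracted samples with a reaction containing DNA and labelled nucleotide but no polymerase, subtracting that signal before taking ratios. Try one pair first, and if its blank approaches the uncured signal, purify all reactions before loading. Only the corrected ratio should be expected to approach three.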